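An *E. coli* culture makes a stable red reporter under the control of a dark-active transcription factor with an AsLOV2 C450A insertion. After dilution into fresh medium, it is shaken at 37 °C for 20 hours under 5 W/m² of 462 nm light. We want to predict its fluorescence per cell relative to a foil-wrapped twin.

Reporter accumulates while the factor is active. C450A blocks adduct formation, suggesting equal signals, but its flavin still absorbs light and can probably reach a lit-like state by photoreduction. Brief exposure leaves accumulated reporter almost untouched, whereas sustained switching suppresses production throughout growth.

Duration therefore matters: dose = irradiance × time = 5 W/m² × 72,000 s = 360 kJ/m². Roughly 350 kJ/m² overnight suffices, so predict the off state, provisionally tenfold lower or more by analogy with heating. Evidence is narrow, so compare the twins at matched, measured temperatures.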